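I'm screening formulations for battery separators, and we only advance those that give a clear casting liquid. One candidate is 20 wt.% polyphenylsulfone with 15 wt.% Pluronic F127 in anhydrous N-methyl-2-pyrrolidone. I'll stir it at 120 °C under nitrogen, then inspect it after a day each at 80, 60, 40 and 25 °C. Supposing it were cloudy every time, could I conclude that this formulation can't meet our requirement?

No. Your search covers several temperatures, but none below ambient. Failing to find a single phase rules out only the range searched, and a mixture that becomes less miscible with heat may have its clear region entirely beneath that range. If it is also slow to separate, a state reached in the cold can survive for a while on the bench.

Both things are true of your candidate. It is two-phase from 20 °C all the way to the solvent's boiling point, so four cloudy observations are just what I would expect, even with perfectly dry ingredients. You would be rejecting a formulation that can be cast clear.

Add a cold excursion to the screen. Once all heating is finished, gently remix any layers, seal the vial and take it to about −16 °C. Overnight is a reasonable first try, though the necessary time isn't established. Gelling at this stage is no reason to reject it. Let it come back unaided to 20–25 °C before opening, then look for transparency and smooth flow, extending the chill if haze remains.

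Record a clear result as metastable, and watch a spare aliquot to learn whether it lasts long enough for you to cast separators at room temperature.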